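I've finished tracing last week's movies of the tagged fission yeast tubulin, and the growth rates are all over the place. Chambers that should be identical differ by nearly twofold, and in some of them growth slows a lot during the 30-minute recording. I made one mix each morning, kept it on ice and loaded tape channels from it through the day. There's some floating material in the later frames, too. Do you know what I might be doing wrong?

The likeliest problem is that your mix is deteriorating through the day. Dilute tubulin loses activity and aggregates even on ice, which would explain both the variable rates and the floating material. Plot each chamber's initial growth rate against its loading time. A downward trend within each day would largely settle it.

Next time, thaw a small aliquot for every chamber or two, spin it at about 100,000 g for 5 to 10 minutes at 4 °C, and check the supernatant's concentration. Make each mix just before loading, with 1 mM GTP and freshly added oxygen scavenger. If you use glucose oxidase, it produces acid once it meets glucose and air, so check the pH of an old mix too.

Slowing within a recording could also come from the chamber. Open tape channels evaporate and admit oxygen, which drives further acidification, so seal the ends with VALAP or grease. Tubulin can also be lost to poorly blocked surfaces, especially at the low concentrations used for yeast protein. If the glass gets steadily brighter, use fresh PEG or Pluronic passivation, as suits your coverslips, plus casein. If the floaters are filaments rather than clumps, spontaneous nucleation is consuming your tubulin, and you should lower the concentration.

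If the rates don't track loading time, check temperature with a fine probe in a dummy chamber. An oil objective is a strong heat sink, so hold it at your assay temperature, usually 30 °C, for at least half an hour beforehand. Also visit an unexposed field at the end of a movie. Faster growth there means photodamage, and you should reduce the illumination.

For a quick check, run fresh and morning mixes in sealed channels that afternoon, recording at the same delay after loading. If fresh, sealed samples still slow down, use a fixed early window, such as the first ten minutes. Treat last week's rates as provisional, with early frames from each day's first chamber the most trustworthy.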